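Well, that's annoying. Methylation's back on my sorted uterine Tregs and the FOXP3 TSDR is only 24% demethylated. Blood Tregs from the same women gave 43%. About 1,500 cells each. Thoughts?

My best bet is that activated conventional cells are getting into your uterine gate. FOXP3 is X-linked and the inactive copy stays methylated, so women top out near 50%. Assuming your figures are uncorrected, the blood is about 86% stable Tregs, which is fine, and the uterine fraction about 48%.

Activated tissue CD4 cells raise CD25 and lower CD127, so a gate that works in blood is often too generous. Take only the brightest CD25 cells, and consider adding TIGIT and CD39, remembering that CD39 varies with genotype. If your tissue is decidua, try CD26 low in place of CD127 low, since conventional cells there mostly carry CD26 and some Tregs express CD127. This may not hold everywhere, so compare both gates for purity and recovery with the stain below. Put some blood cells through your digest too. If staining for your gating markers falls, shorten it or use a purer collagenase.

Next comes assay noise, since bisulfite treatment can leave few amplifiable copies from 1,500 cells. The blood result is reassuring, but digested tissue may give poorer DNA. Sort into low-bind tubes, convert directly from lysate and run triplicate PCRs. If replicates differ by more than about ten points, you need more input.

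Third, the uterus may contain induced or unstable Tregs that express FOXP3 without demethylating the TSDR. I'd only pursue that after excluding the other two.

The quickest check is to stain your next digest for FOXP3 and Helios alongside the sort panel. If only half the gated cells are FOXP3 high, contamination is the likely answer. If you can, also sort CD25 bright and intermediate fractions, with uterine conventional cells as a methylated control. A bright fraction near 40% means you've fixed it. If your assay was sequencing-based, look at the existing reads first, as fully methylated and fully demethylated molecules fit a mixture, while patchy ones suggest partial demethylation or poor conversion.

If surface markers won't separate them, fix and sort on FOXP3 and Helios, trying DNA recovery on blood first because fixation costs template. Persistently low values in FOXP3 high cells would make a biological difference much more convincing.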